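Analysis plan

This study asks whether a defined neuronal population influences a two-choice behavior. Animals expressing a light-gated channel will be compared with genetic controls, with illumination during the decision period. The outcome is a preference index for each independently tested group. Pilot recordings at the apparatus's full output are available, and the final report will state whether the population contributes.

Because optogenetic phenotypes can vanish as light increases, and activation effects can switch sign, full output alone could miss a contribution. We will therefore test 1, 5, 20 and 100 percent, each with concurrent genetic controls. We will report every experimental-minus-control difference with a multiplicity-adjusted confidence interval, test the genotype-by-dose interaction, and confirm effects in new animals. A null at maximum, however narrow its interval, will be treated as inconclusive by itself. Concluding that the population is unnecessary will require verified inhibition and negligible effects at all levels.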